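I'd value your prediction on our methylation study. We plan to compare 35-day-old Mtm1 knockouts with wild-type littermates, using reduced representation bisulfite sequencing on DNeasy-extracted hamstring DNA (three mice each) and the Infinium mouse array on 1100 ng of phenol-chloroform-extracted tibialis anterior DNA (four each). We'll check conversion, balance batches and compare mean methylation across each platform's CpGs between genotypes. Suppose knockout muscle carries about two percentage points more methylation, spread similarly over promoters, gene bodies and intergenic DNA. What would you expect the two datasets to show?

Neither platform samples the genome at random: RRBS favours CpG-rich regions, and the array uses selected probes. Could that manufacture or hide a difference? It would matter if the change were concentrated in regions that one platform mostly misses, but yours is spread similarly across promoters, gene bodies and intergenic DNA. Both genotypes are also compared at the same sites within each platform, so selection mainly sets the baseline. Averaging so many CpGs removes most sampling noise, leaving variation between mice to determine the statistical strength.

I'd expect different absolute means, probably lower by RRBS, with both datasets showing knockouts roughly two percentage points above their wild-type littermates.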